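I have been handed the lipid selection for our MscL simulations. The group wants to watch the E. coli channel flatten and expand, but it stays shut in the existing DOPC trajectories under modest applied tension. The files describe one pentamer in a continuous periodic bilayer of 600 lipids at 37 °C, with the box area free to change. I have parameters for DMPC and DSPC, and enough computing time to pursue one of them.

My instinct is DMPC, since a channel that gets shorter on opening should open more easily in a thinner membrane. Is there any reason to distrust that here?

There would be if I were preparing nanodiscs. In those, DSPC assembled far below its melting point can expand MscL while DMPC leaves it closed. The tentative explanation is that the scaffold sets the area and an insufficient number of lipids must spread over it.

But my bilayer has no belt around it, and its area adjusts to the tension I specify. Ordinary hydrophobic matching applies. DSPC at 37 °C would just give me a thick membrane inclined to gel, whereas DMPC will be thin and fluid.

So I will rebuild in DMPC, equilibrate until thickness and area per lipid settle, and apply the same tension as before. I will follow helix tilt, transmembrane height and pore radius across replicate runs, with DOPC as my reference. Thinning only makes opening easier, so I may still need more tension or longer trajectories.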